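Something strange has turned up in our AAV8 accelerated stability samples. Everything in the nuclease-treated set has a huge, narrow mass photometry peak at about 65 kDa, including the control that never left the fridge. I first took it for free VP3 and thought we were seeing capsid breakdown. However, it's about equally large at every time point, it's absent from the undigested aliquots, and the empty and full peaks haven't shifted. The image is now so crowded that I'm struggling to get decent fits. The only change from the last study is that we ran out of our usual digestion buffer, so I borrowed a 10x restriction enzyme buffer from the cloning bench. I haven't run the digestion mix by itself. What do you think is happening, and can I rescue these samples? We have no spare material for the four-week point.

That is almost certainly albumin from the borrowed buffer, and your samples should be recoverable. Many restriction buffers contain BSA or recombinant albumin, about 66 kDa, at 100 µg/mL when diluted to 1x. That's roughly 1.5 µM, where mass photometry wants tens of nanomolar. VP3 from breakdown should grow with stress and appear in the undigested aliquots too.

Check the buffer's recipe, then run it alone at the same final dilution, with and without nuclease. A peak in the buffer alone settles it. If it appears only with enzyme, look at the nuclease stock or its carrier protein, though that's unlikely if it hasn't changed.

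Leave the four-week sample alone until you've tested a rescue on digested fridge control. First try diluting further, if capsid counts allow, and pool several recordings. You may get usable empty and full peaks with some albumin still present, since they are so far away in mass. Simply excluding the 65 kDa peak from the analysis won't undo the crowding.

If that fails, use a 100 kDa centrifugal filter prerinsed with PBS containing 0.001% poloxamer 188. Do four or five roughly tenfold washes in that buffer at modest speed, without letting it run dry. Albumin is close to the cutoff and clears gradually, so check progress before stopping. Compare capsid recovery and the full fraction with the undigested control, then process every time point identically. If too much albumin remains, small-scale AAV affinity capture is the fallback, though it may select against damaged capsids. Avoid proteases, which could attack the stressed particles.

Cleanup will also remove free capsid proteins and small fragments and may lose aggregates, so use the rescued samples for empty and full ratios, and look for breakdown in the undigested aliquots. Leave broad counts below 2 MDa unassigned unless analytical ultracentrifugation confirms fragments. On bare glass, intact AAV8 can produce them, probably through brief surface contacts, so check whether they track capsid unbinding at negative masses across your time points. Keep the filtrates until you've confirmed recovery. For future digests, make an albumin-free buffer, such as Tris at pH 7.5 with 2 mM magnesium chloride, adding 0.5 mM calcium chloride for DNase I.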